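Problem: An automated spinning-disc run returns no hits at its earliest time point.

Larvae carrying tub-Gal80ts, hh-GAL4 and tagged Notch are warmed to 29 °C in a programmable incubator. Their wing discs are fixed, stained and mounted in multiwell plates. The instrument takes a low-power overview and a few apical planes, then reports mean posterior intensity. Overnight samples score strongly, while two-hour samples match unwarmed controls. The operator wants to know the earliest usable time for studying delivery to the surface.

Likely cause: The acquisition settings may be hiding expression that has already begun. After two hours, tagged Notch can be detectable in lone cells scattered through the driver's domain. A compartment mean dilutes those cells with their dark neighbours. Apical planes can miss them altogether, because the protein is still in endoplasmic reticulum (ER) puncta surrounding the nucleus. Moving to a six- or eight-hour induction would sacrifice this well-defined starting point.

Remedy:

1. Reimage the two-hour wells with a high-power objective, tiling the posterior compartment and covering the entire epithelial depth.
2. Take background from the anterior compartment, and score individual cells instead of the regional mean.
3. If there are still no positives, check the incubator temperature and extend the warming. If positives run together, reduce it.
4. Use Calnexin to establish that the puncta are ER, since they can pass for endosomes.
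5. Program a new run with rearing at 18 °C, two hours at 29 °C, and a return to 18 °C. Collect larvae at the return and after one, two and four hours.
6. At one hour, look for Golgin84 overlap on the apical side of the nucleus. At two, look for signal across the apical membrane, with endogenously tagged Notch as a reference. At four, add Rab5, Rab7 and DNA stains to detect endosomal and, with an intracellular tag, nuclear signal.

Verification: The locations should appear in that sequence. Compare any mutant with wild type inserted at the same site. Do not reject wells for lacking a subapical honeycomb, which belongs to inductions of roughly 14 hours.

Limits: Support for this schedule is qualitative and confined to Notch with one driver in wing discs. The responding fraction is unknown. Repeat the calibration after changing the protein, driver or Gal80ts dose, and use the assay only for gross transport defects.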